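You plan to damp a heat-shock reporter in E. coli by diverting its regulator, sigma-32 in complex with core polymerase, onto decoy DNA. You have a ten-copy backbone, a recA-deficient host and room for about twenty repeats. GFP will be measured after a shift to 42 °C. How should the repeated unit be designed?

Model answer. The natural choice is to copy a target promoter, which brings along whatever else happens on that DNA. This can matter when a protein has a separate site that works outside the promoter. TetR, for example, is captured better by bare operators than by operators within promoters, possibly because initiation disturbs it.

Here, however, the target is a sigma factor, and the promoter is its binding site. There is no separate operator to lift out, and stripping away the −35 and −10 elements would destroy recognition.

Use an intact sigma-32 promoter as the unit, preserving both elements and their natural separation. Build arrays of perhaps 5, 10 and 20 copies with a downstream terminator, compare them with the empty backbone, and choose the shortest that damps the reporter enough.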